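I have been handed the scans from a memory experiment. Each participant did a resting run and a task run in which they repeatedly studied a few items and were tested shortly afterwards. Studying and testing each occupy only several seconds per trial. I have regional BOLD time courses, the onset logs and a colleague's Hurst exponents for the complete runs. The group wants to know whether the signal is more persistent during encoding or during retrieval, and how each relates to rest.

A series for one phase only comes about by cutting a few volumes from every trial and joining them, since a single trial is far too short to analyse. That processing generally raises the exponent above the intact task value, close to that of rest cut up similarly. Most of the gap between task and rest can vanish. If I used my colleague's numbers as the baseline, I would mistake my own editing for cognition.

So I need to treat all conditions alike.

1. In each region, I will take equally long segments from each phase's stimulus onset and join them in order.
2. I will cut rest into pieces of that length, shuffle the pieces and match the total length.
3. For detrended fluctuation analysis, I will demean each series, sum it cumulatively, remove a quadratic within windows of size s and take the root-mean-square residual, F(s).
4. I will average F(s) across sessions for each region and condition. H is the slope of log F against log s, over small scales that are straight in every condition.
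5. I will compare encoding, retrieval and segmented rest region by region, because a brain average can bury large local differences.

As checks, shuffling single time points should give H near 0.5, whereas shuffling segments may leave it high. The spectral exponent should be roughly 2H − 1, unless nonstationarity distorts it.

The reason for the rise is unsettled, and it may be absent in strongly engaged regions or with our timing, so I will measure it. Two untested but sensible controls are to refit the intact runs over my chosen scales and to cut rest at the real task onsets.

I will report H as a comparative index of short-scale structure. It cannot show long-range memory within a phase, and my segments may catch neighbouring events.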